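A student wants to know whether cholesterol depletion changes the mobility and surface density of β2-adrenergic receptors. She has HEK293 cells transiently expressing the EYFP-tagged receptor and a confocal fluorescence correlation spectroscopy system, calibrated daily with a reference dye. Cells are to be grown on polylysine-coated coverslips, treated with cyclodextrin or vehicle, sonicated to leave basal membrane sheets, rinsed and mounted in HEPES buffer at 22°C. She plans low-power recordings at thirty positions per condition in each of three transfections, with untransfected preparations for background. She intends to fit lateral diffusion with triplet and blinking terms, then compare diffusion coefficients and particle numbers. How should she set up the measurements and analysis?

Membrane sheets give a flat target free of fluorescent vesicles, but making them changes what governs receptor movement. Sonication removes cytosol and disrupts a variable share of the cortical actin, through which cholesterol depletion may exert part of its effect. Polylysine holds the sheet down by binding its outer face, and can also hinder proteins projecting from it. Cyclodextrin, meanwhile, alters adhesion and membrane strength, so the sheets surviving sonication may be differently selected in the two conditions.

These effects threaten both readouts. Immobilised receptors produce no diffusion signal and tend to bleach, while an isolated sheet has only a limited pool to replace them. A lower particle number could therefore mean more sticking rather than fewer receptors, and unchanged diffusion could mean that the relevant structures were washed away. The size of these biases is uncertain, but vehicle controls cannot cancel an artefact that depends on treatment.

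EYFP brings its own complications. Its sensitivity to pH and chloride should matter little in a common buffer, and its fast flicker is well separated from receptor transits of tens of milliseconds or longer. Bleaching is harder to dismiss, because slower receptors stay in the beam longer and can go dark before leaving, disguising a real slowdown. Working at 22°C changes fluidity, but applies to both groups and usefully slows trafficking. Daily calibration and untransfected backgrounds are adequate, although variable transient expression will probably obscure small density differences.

The choice of preparation comes down to what lies inside the focus, and whether the model has a term for all of it. After sonication and rinsing, there is essentially a flat membrane with buffer above. Its fluctuations should come from lateral movement and EYFP photophysics, both of which she is fitting. A whole cell would add internal receptors, because the focus is far deeper than a membrane, and their contribution could itself change with treatment. Giving up the sheets would therefore complicate both readouts to avoid a bias that is only a possibility.

She should keep her preparation and analysis. On a few depleted sheets, she can confirm that halving the illumination does not lengthen the diffusion time. She can also compare the initial bleaching in her recordings between conditions, as a rough sign of unequal sticking. Diffusion coefficients and background-corrected particle numbers should then be compared as paired results from the three transfections, and reported as describing mobile receptors in the recovered basal sheets.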